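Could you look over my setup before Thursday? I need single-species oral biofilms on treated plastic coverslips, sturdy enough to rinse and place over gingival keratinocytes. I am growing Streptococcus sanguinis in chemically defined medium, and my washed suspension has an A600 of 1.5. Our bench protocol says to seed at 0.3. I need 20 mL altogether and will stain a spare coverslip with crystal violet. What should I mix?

Mix 4 mL of suspension with 16 mL of defined medium, since 0.3 × 20 ÷ 1.5 = 4. A start that dense would concern me for Porphyromonas gingivalis grown alone for several days on bare plastic, where it can leave little attached and 0.01 is the better default. Your organism is S. sanguinis, which forms biofilms from 0.3 in defined medium, so there is no reason to dilute further. Follow your bench protocol, rinse gently, and read the stained spare against a coverslip incubated in medium alone.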